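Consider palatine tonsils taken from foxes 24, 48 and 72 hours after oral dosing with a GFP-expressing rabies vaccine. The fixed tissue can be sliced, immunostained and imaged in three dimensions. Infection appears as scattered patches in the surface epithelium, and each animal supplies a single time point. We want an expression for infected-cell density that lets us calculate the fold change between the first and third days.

Begin with what an infected cell makes. Viral gene expression supplies both GFP and nucleoprotein (N), and on day 1 they mark the same cells. From day 2, N accumulates while some strongly stained cells lack fluorescence. The likely reason is that N collects in stable inclusions whereas soluble GFP is lost sooner.

Let D(t) be the density of N-positive cells on day t, and f(t) the fraction of them without detectable GFP. Requiring both markers gives

G(t) = D(t) × [1 − f(t)].

Since f(1) is approximately zero,

G(3)/G(1) ≈ [D(3)/D(1)] × [1 − f(3)].

A constant missing fraction would cancel from the ratio. A growing one does not, so G can fall even when D is unchanged. Counting GFP alone misses the same cells. We must therefore measure D directly, and the procedure follows.

1. To represent patchy infection, sample vibratome slices of about 150 µm systematically, keeping the epithelium intact.
2. To see N independently, apply rabbit anti-N, an Alexa 568 secondary and Hoechst. Verify GFP survival if clearing.
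3. To keep field selection independent of f, locate foci in tiled N images. Record sequential 405, 488 and 561 nm stacks that resolve inclusions.
4. To keep cell selection independent of f, accept nucleated cells on cytoplasmic N alone, with a threshold from unvaccinated and secondary-only controls.
5. Read GFP last, obtaining B double-positive cells, A N-only cells and a separate GFP-only tally per fox. Verify inclusions in A, flagging debris and purely phagosomal signal. Examine GFP-only cells for autofluorescence or failed antibody penetration.
6. With V as the total surveyed volume, including areas without foci, calculate D = (A + B)/V and f = A/(A + B).

The fold change is mean D on day 3 divided by mean D on day 1. No standard correction can replace these counts, because the evidence for f is sparse and qualitative. Plot it beside D and GFP density to see its size in your tissue. Finally, D measures antigen-bearing cells, so productive infection needs separate evidence.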